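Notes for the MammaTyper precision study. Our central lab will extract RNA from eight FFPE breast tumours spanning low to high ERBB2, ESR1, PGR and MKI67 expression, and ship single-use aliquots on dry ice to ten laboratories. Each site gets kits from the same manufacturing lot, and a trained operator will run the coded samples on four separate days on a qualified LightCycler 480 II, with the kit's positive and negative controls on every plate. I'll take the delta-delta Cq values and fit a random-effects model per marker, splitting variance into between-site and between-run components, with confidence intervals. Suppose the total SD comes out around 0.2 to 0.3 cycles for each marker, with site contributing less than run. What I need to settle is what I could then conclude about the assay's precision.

An SD of 0.2 to 0.3 cycles corresponds to roughly 15–23% in relative expression, which is small against the several cycles that usually separate low and high tumours.

I did consider whether using one kit lot flatters that figure. Normalising to reference genes and a calibrator should cancel much of any lot shift, although a marker-specific shift could survive. It would need an SD of about 0.2 cycles to raise a total of 0.25 to 0.32. Your design can't estimate that, but holding the lot constant doesn't bias your site-versus-run comparison. Central extraction similarly defines the scope, since sectioning and local extraction contribute nothing to your variance.

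You could conclude that, on extracted RNA with this lot and instrument model, the assay is precise and reproducible across trained laboratories over the range tested, and that changing laboratory adds less variation than repeating a run. About 95% of results should fall within roughly 0.4 to 0.6 cycles of a sample's mean, so discordant calls should mainly involve tumours that close to a cutoff. Report those conditions with your intervals, noting that the site component includes operator and individual instrument. Claims about multiple lots or the whole tissue-to-result workflow would need their own data.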